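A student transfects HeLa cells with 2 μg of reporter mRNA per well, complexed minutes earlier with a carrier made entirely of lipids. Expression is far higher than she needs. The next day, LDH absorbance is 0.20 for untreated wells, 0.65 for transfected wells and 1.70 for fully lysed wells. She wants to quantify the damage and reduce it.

Each reading equals background plus the released fraction times the full-lysis increment. Rearranging gives toxicity = 100 × (0.65 − 0.20) ÷ (1.70 − 0.20) = 30%.

With amphipathic peptides such as WRAP5, such leakage probably comes from free peptide, and storing assembled particles at 4 °C for 30–90 days may reduce it while retaining expression. Her carrier contains no peptide, so that reason for aging is absent. She should keep mixing fresh, reduce lipid and mRNA together, and choose the lowest dose giving sufficient expression, checking LDH again.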